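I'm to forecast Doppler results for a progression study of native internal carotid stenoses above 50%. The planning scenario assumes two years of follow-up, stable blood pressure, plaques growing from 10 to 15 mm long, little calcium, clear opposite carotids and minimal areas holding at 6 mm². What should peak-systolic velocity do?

I'd be tracking one property through a proxy while another changes. If both feed the proxy, they get confused. Protein gels can seem to have weaker networks when air voids are probably what softened them.

My second property is length. Across patients, lesions beyond about 7 mm can run faster the longer they are, area being equal. That is unexplained, and opposite to my resistance intuition. If it holds within patients, which I only suspect, PSV = 0.31 × length/area + 2.02 predicts a rise from about 2.5 to 2.8 m/s, mimicking tightening.

I'll request total diastolic length in the longest view at every visit, and model velocity against length divided by area. Published findings are mixed, so I'll check in a subset with reference imaging whether lengthening alone raises velocity.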